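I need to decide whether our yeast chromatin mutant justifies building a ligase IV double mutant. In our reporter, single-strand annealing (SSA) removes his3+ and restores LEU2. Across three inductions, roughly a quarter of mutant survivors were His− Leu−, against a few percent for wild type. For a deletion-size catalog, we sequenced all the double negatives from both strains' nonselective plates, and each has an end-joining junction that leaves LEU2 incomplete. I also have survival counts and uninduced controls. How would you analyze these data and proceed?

Use your plate counts as they stand. Double negatives mislead when they contain a properly rebuilt LEU2 gene but fail to grow on the replica, which can happen in chromatin mutants. Your catalog shows that yours lack a complete gene and carry end-joining junctions. Their phenotype matches their DNA, so there is nothing to reclassify.

1. For each induction, divide His− Leu+ colonies by all colonies to get the SSA share. Divide His− Leu− colonies by the same total to get the share repaired by end joining with marker loss. List His+ colonies separately, since they may include uncut or precisely rejoined reporters.
2. Use the uninduced controls to correct for cells that had rearranged the reporter before the experiment.
3. Calculate survival as induced plating efficiency divided by uninduced plating efficiency.
4. Multiply each pathway's share by survival to get its yield per viable cell plated. This matters most for your decision. End joining can occupy a larger share of survivors simply because cells that would have completed SSA died.
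5. Compare the strains using the three independent inductions as your replicates. Show the individual values and an interval for the difference, for both shares and yields.

If end-joining yield rises in the mutant, you have an increase worth explaining, and the ligase IV cross is a good next experiment. Assay wild type, both single mutants and the double mutant together under the same induction conditions. Loss of the extra events in the double mutant would indicate classical end joining. Their persistence would point to a route independent of ligase IV, and you could inspect the existing catalog for microhomologies.

If end-joining yield is unchanged while SSA yield falls, describe the result as a loss of SSA survivors. The cross could still identify what makes the deletions, but it would be less likely to explain your mutant's main defect. You can make this decision from the data already in hand.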